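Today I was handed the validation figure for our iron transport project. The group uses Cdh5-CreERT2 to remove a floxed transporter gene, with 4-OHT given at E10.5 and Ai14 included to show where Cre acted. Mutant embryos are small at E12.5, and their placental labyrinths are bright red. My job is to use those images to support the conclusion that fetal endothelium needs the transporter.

Red signal arises wherever Cre recombines Ai14, and descendants inherit it. With this pulse, that includes sinusoidal giant cells and SynT-I bordering maternal blood, besides endothelium and most hematopoietic progenitors. Our small embryos could therefore reflect a trophoblast defect.

I will image tdTomato confocally with MCT1 and MCT4, expecting labeled MCT1-positive SynT-I and unlabeled MCT4-positive SynT-II. MCT4 alone would wrongly clear trophoblast. This pattern has limited support, so our sections must confirm it. Because Ai14 recombines easily, I will also test transporter deletion directly in trophoblast before blaming endothelium.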